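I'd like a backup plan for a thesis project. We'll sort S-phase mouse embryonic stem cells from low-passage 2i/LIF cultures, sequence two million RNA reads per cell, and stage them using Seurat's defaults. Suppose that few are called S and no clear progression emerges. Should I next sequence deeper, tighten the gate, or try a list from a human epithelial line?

All three options leave you measuring your cells with someone else's yardstick. Markers informative in one setting may say little in another, and their silence is easily mistaken for a faulty sample.

Seurat reports silence from its human tumor markers as G1, so you could spend months repairing a good preparation. Even verified S-phase cells of your type can be mostly called G1, rather than the quarter expected with scores centered on zero, probably because species or cell type differs. The rare S and G2/M calls represent early and late S.

The epithelial list is unlikely to help, since progression markers show little overlap between systems. Put the money into paired measurements. Capture each cell's chromatin on carboxylic acid magnetic beads and take its RNA from the supernatant. Sequence the DNA, estimate the fraction replicated relative to G1 controls, and use cells at 10–90% to find the genes that follow replication in your own line.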